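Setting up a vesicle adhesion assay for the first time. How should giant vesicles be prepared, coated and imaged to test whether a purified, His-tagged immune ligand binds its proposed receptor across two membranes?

Put the ligand and receptor on separate vesicle populations, label them in different colors, and look for flattened contacts where both proteins accumulate. This assumes both ectodomains are His-tagged, ideally at the end that normally meets the membrane.

- Mix DOPC with 5 mol% DGS-NTA(Ni). Spread 10 to 20 µl at 1 mg/ml in chloroform on each ITO slide and dry under vacuum for an hour.
- Electroform in about 280 mM sucrose at 10 Hz and 1 to 1.5 V for two hours. Swelling on a dried PVA film works if you lack the equipment. Use vesicles within a day or two and handle them with cut tips.
- Dilute into osmotically matched HEPES saline without EDTA or imidazole. Coat each population with 50 to 100 nM protein for 30 minutes, then wash gently by letting the vesicles settle. Leftover protein can block binding or coat the wrong population.
- Mix the populations in a casein-blocked glass chamber, densely enough that they touch. Make the buffer 5 to 10% hyperosmotic, because taut vesicles cannot flatten against each other.
- After 20 to 30 minutes, take equatorial confocal sections with sequential channels. Score the fraction of touching pairs that adhere and each protein's enrichment, for 30 to 50 pairs in each of three preparations. Enrichment is contact intensity divided by the sum of the two free rims, all background-subtracted.

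Run a known binding pair such as CD2 and CD58, each protein against an irrelevant His-tagged protein such as CD2, and a blocking antibody or binding mutant if available. Prefer 10-His tags, since 6-His proteins can dissociate and swap vesicles. A protein present on both membranes will look twice as bright at a contact without any binding, giving an enrichment of 1.

Also image each population alone at the same loading, and score same-color and mixed pairs separately. Some preparations, including refolded, dye-labeled class I peptide-MHC and PD-L1, can adhere and accumulate without a receptor, which can be mistaken for specific binding. The cause is uncertain, so measure this baseline for each batch.

If the irrelevant-protein controls stick too, reduce the nickel lipid or add 1% PEG lipid. If only the positive control adheres, check coating and raise the density before concluding there is no binding. Putting the receptor on a supported bilayer is a good alternative when pairs are scarce or hard to measure.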